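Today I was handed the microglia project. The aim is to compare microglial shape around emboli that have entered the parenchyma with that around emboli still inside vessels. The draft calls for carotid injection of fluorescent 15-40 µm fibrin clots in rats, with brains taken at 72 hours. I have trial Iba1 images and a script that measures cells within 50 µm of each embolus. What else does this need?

My comparison needs visible emboli, and at 72 hours I may have none in either location. Rats can clear small fibrin clots within a day, even though mice retain them much longer. Since that is not firmly established, I will test our preparation straight after injection and at 1, 3, 6 and 24 hours, adding a low dose of distinctly colored plastic beads to confirm delivery. Any fibrin analysis must happen while clots remain. For the inside-versus-outside comparison, I will propose polystyrene beads at about a week, stating that it measures responses to beads.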